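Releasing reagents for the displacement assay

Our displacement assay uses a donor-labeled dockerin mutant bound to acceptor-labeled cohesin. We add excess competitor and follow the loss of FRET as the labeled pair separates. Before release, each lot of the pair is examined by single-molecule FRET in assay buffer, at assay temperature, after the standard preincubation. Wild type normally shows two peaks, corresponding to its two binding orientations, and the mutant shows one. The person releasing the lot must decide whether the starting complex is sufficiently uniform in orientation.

Use the FRET populations directly, as follows.

1. Match the lot and conditions to the assay sheet. This establishes that the histogram describes the working reagent. A missing peak can mislead when a mutant is checked with dyes and then used without them, because a dye can suppress one orientation and exaggerate a weak mutation. Such uses call for an independent comparison of labeled and unlabeled mutant. Our assay follows the labeled pair itself under the conditions of the check, so that comparison is unnecessary.

2. Record a buffer blank and the single-dye controls. These supply the corrections for background, donor leakage and direct acceptor excitation, all of which can distort the histogram.

3. Select events with an active donor and acceptor. Free dockerin and complexes with a bleached acceptor would otherwise resemble a low-FRET population.

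4. Run labeled wild type in the same session. Its two peaks show where to look and confirm that the instrument can resolve the orientations that day.

5. Fit the mutant with two components, guided by the wild-type positions and widths. Divide the minor area by the sum of both areas to obtain the minor fraction. Allowing a second component prevents a small shoulder from being absorbed into one broad peak.

6. Repeat with a separately mixed aliquot, and calculate a confidence interval. If no minor peak is detectable, give an upper bound, since a finite sample cannot establish zero.

7. Release the lot if the upper bound is within the assay's tolerance. It makes no difference to this decision how much of the uniformity comes from the mutation and how much from the dyes, because both are present in every complex we follow.

8. Enter the fraction together with the mutation, dyes, labeling sites, buffer, temperature and preincubation time. Later users can then see exactly which reagent and conditions the value covers.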